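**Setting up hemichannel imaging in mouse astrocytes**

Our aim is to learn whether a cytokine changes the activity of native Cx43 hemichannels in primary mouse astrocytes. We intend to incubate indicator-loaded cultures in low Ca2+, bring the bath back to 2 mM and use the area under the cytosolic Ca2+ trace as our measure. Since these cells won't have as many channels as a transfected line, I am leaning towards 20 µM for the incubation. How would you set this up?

**Best answer**

Choose the starting level by how well it separates blocked from unblocked cultures, because conditions that favour opening can still give a poor signal. HaCaT keratinocytes overexpressing Cx26 show why. From 60 µM, they respond to add-back with a spike in the first 20 seconds and a broad wave peaking at 2–3 minutes. From 20 µM, the wave is gone. The area depends heavily on it, so the assay becomes much less sensitive.

Whether astrocytes with native Cx43 behave that way is an open question, so run a pilot before using any cytokine.

1. Divide replicate cultures into four groups, covering 20 and 60 µM Ca2+, each with and without a validated hemichannel blocker.
2. Equilibrate them at their assigned level for 15 minutes at room temperature.
3. Record a baseline, then pipette 2 µL of 1 M CaCl2 into the 1 mL bath, beside the field of view. This gives 2 mM, well above the roughly 0.5 mM that the keratinocyte wave requires.
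4. Image for ten minutes and look for a delayed wave in the unblocked groups.
5. Calculate baseline-subtracted areas over a fixed window. Don't use areas if the blocker pushes traces below baseline.
6. At each starting level, subtract the mean blocked area from the mean unblocked area, and judge that gap against the scatter between replicates.

This pilot tells you whether the lower level costs sensitivity, though it won't tell you why.

If the wave survives at 20 µM and the gap is clear and at least as large, you can use 20 µM. If neither level gives both a wave and a clear gap, check Cx43 expression and try starting above 60 µM. If 60 µM works and the wave disappears or the gap shrinks at 20 µM, run all your cytokine and control cultures from 60 µM, with blocker controls alongside.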